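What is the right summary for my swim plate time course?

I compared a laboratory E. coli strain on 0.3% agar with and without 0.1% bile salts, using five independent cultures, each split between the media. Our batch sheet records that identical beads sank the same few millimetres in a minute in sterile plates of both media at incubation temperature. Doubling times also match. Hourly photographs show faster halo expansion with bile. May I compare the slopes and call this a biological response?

You can go ahead with the slopes. The usual worry with this design is that bile salts sometimes make soft agar weaker, so that a halo widens simply because it meets less resistance. Your batch sheet answers that worry: the beads sank equally at the temperature you used. Your preparation shows no softening, and there is no reason to adjust the agar.

For each plate, plot halo radius against time and fit a line over the period of steady expansion, before the front approaches the wall. Use the same rule to choose that period in both media. Subtract the control slope from the bile slope for each culture, then report the mean of the five differences with its confidence interval. A paired t-test is suitable if the differences are roughly normal. Do not count hourly readings as independent replicates.

Faster expansion at comparable firmness and growth rate supports a biological response. Describe it as increased migration in soft agar, since halos reflect chemotaxis as well as the speed of individual cells.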